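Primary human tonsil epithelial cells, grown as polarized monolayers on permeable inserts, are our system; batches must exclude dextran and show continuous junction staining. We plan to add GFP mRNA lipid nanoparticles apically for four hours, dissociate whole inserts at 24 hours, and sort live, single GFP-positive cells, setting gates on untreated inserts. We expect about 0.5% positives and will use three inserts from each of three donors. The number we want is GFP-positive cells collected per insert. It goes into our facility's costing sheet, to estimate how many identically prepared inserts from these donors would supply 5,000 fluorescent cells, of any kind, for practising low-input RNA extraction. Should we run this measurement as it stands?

The sorter will count live, single cells that survive dissociation and are brighter in the GFP channel than the untreated gate allows. The question is whether that count could differ from what the costing sheet needs.

At 0.5%, the positives may be unrepresentative. They could be cells at the insert edge, cells beside small junction defects, or contaminating non-epithelial cells, none of which the batch checks would exclude. That would undermine a claim about delivery across intact epithelium. Here, however, fluorescent cells of any kind will do, and identically prepared whole inserts should contain the same sources.

Some positives could also be autofluorescent cells, since even a small background matters at this frequency. The untreated inserts show the baseline, although they would miss any autofluorescence induced by the particles. Even so, a live cell collected for that reason still supplies RNA for extraction practice and should recur under the same gates.

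In the other direction, real expressers may be too dim at 24 hours, stay on the membrane, or be lost as doublets or during sorting. Those losses would bias a transfection efficiency, but the production runs will suffer them too, so they belong in a figure for cells collected per insert.

That leaves precision. If an insert yielded, for illustration, 100,000 sortable cells, it would give about 500 positives, with counting error near 5%, and about ten inserts would be needed. A tenfold lower yield would still give only about 14% counting error per insert. Variation among inserts and donors will probably be larger, and three inserts from each of three donors samples both well enough for a budget. Because the estimate applies to these same donors, it need not generalize further.

The measurement is a direct rehearsal of the process being costed, and none of these concerns changes its meaning for that purpose. Run it as it stands.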